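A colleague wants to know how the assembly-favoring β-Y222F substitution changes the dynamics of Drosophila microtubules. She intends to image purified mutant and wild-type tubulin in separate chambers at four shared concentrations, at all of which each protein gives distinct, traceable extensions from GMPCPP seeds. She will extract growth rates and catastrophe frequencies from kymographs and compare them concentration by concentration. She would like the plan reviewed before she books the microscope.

Run the comparison as proposed, with both proteins pure and at matching concentrations.

This design breaks down when a mutant gives no usable seeded growth in the range that suits wild type, which can happen even with active protein. Yeast β-T238A, for example, nucleates too freely in that range and becomes measurable only at about a third of the concentration. Such behavior calls for finding the mutant's own range by dilution, and a mutant with no workable range is a candidate for blending with wild type.

Favoring assembly does not by itself put a mutant in that class. Y222F can be measured pure, and both of her proteins give traceable extensions at all four concentrations. That is all the ordinary design requires.

The work should go as follows.

1. Clarify both tubulin stocks by a cold spin, and measure their concentrations afterward by the same method.
2. Prepare each protein at the four concentrations, keeping the buffer, GTP and seed batch the same.
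3. Image paired chambers at the same temperature and frame interval, alternating which protein goes first.
4. Measure growth rates from kymographs, keeping plus and minus ends separate.
5. Calculate catastrophe frequency as the number of catastrophes divided by the total time spent growing.
6. Repeat on separate days, and use the variation between those repeats to judge uncertainty.
7. Compare the proteins at each concentration, then fit growth rate against concentration and compare the slopes.

Extending the series far downward would spend protein looking for a range she already has. Adding wild type to the mutant would weaken the experiment, because the resulting numbers would describe a mixture, and her question is about Y222F itself. The plan is approved unchanged, and she should book the microscope.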